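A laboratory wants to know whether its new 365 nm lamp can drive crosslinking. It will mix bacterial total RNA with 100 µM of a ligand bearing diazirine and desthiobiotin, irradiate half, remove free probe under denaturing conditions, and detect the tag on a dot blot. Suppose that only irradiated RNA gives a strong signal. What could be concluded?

Model answer. The probe carries its label while it reacts, and labels can make contacts that the ligand alone would not. Preattached desthiobiotin probably does so with RNA, and can produce enough stray capture to conceal a target in sequencing. Some of this signal may well be of that kind.

Such contacts mislead only when the conclusion depends on which RNAs react, or why. This question concerns the lamp. A stray crosslink needs photoactivation just as a specific one does, and the unirradiated half accounts for probe carried through without light.

The laboratory can conclude that the lamp drives crosslinking, and put it into service.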